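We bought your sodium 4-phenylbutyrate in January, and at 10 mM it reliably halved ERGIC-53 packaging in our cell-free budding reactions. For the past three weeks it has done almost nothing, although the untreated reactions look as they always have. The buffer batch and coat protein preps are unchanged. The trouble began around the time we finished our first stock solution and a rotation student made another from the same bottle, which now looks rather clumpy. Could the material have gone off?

The new stock is the likeliest culprit. Sodium 4-phenylbutyrate is chemically quite stable, but it takes up moisture, and clumping suggests that yours has. Damp powder gives a weaker solution than calculated, although near-total loss of activity makes me suspect a preparation error too.

These are the possibilities, in the order I'd check them:

1. The stock was made too dilute. Go through the student's calculation and volumes: at 186.2 g/mol, a 0.5 M stock needs 93 mg per mL of final solution. Since 10 mM only halved packaging, a severalfold shortfall could hide the effect.
2. The powder is wet enough to matter. Dry a weighed portion to constant weight under vacuum over desiccant. Losing a few percent wouldn't explain your result, but losing a third or more could.
3. Compound has come out of solution. Overshooting with acid during pH adjustment precipitates the poorly soluble free acid, which filtering then removes. Ask whether the stock ever turned cloudy, and remake it if so.

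The quickest check is to compare the UV absorbance near 260 nm of the suspect stock with one freshly made from dried powder, both diluted to a nominal 2 mM. Even a few leftover microlitres of the first stock would make a useful reference. Then run one budding experiment with untreated reactions, the suspect stock at 10 mM, and the fresh stock at 5, 10 and 20 mM.

If the fresh stock works, discard the other and freeze single-use aliquots at -20°C. Keep the bottle tightly closed with desiccant, and let it reach room temperature before opening.

If both fail, send us the lot number and a photo of the powder so we can look into it, and test an unopened bottle. Should that fail too, look at the donor membranes, particularly any change in cell passage or amount per reaction.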